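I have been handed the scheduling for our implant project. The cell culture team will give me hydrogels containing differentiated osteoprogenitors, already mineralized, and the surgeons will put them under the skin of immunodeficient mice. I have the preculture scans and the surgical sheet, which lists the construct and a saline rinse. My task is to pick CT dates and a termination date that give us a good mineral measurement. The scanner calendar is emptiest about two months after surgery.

I see no BMP-2 on that sheet, so I cannot assume the mineral will grow or even stay. It should be detectable over the first three weeks, but it can resorb from about the fifth, and those convenient late slots might show empty gels. I will request weekly scans in weeks 1–3 and terminate by week 3. If the team insists on two months, I will ask for BMP-2 at implantation. There is little evidence behind the exact timing, so I will first follow a few implants weekly to week 5.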